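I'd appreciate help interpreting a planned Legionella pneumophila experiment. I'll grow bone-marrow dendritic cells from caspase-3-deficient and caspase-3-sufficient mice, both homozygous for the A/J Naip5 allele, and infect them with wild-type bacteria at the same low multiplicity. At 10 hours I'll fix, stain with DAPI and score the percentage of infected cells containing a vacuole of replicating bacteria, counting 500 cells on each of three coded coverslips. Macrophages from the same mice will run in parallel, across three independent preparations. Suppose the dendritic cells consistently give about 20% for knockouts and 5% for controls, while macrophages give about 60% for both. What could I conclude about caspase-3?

If the apparent role of caspase-3 proved false despite coded coverslips and matching macrophages, the likeliest hidden step would be the selection of cells that remain to be counted. Infected dendritic cells can undergo apoptosis and detach before fixation, and the macrophages cannot control for that. To create the fourfold difference, knockouts would have to preferentially lose cells containing non-replicating bacteria, or controls would have to lose cells that had already supported replication. The first is implausible, since removing caspase-3 should improve survival. The second is possible, but destroying an infected cell by ten hours is itself a way of cutting replication short. Early loss of infected control cells would shrink their denominator and tend to understate the difference.

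A second possibility lies in the staining. DAPI shows large bacterial clusters more readily than single bacteria, and apoptotic DNA fragments can confuse scoring. However, producing 20% versus 5% would require singly infected cells to be missed several times more often in knockouts. Fragments mistaken for bacteria could inflate the control denominator, but they generally differ from rods in size and shape, so an error this large is unlikely.

The result would therefore support the conclusion that caspase-3 helps restrict Legionella replication in dendritic cells, even with the permissive A/J Naip5 allele, while having no detectable effect in macrophages at ten hours. Early apoptosis is the likely mechanism, although this assay does not measure it directly. The remaining gap between 20% and 60% suggests that other factors also limit replication in dendritic cells.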